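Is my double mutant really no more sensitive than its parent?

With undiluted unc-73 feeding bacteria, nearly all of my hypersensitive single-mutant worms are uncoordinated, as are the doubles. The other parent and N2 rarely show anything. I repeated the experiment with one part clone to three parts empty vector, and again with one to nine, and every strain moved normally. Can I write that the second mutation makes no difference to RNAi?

Percentages like these come from counting animals whose knockdown is strong enough to produce a visible defect. With a clone that barely affects N2, even a sensitive population may only just clear that bar, and losing a third of the dose can put nearly everyone below it. Your jump from 100% to 25% may have skipped every informative dose, so you cannot write that yet.

Using density-matched cultures, try 100%, 85%, 75%, 67% and 50% unc-73 bacteria by volume on the sensitive parent. Support for this exact range is limited, so let those plates locate the drop. Add intermediates if it is abrupt, and go lower only if most worms are still affected at 50%.

Use the strongest mixture leaving around 5–20% uncoordinated, which gives an enhancer ample room to show itself. Compare both parents and the double on plates seeded together, at a moderate temperature, with vector controls for each. Verify any increase with a second weak clone, and infer separate pathways only if both alleles are null.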